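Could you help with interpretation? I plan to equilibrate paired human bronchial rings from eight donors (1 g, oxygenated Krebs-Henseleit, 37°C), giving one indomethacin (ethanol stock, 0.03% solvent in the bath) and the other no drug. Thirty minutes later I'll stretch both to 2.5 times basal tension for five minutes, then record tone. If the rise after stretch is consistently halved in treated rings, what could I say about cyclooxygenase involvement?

Let's start with what this comparison relies on. Much classic indomethacin work used guinea pig airway, where prostanoids largely sustain resting tone. Human bronchial tone depends more on leukotrienes and histamine, so we wouldn't expect indomethacin to collapse the baseline. That matters because our stretch is scaled to basal tension, and a large shift would change the stimulus itself. Any shift here is likely to be modest, and the traces will show whether paired rings reached similar tensions.

We also assume the solvent is inert, since only the treated ring receives ethanol. At 0.03% by volume, we have about 5 mM. Appreciable effects on airway muscle generally need tens of millimolar or more, and here ethanol would have to remove half the response consistently across donors. That is very unlikely. Matching the solvent in the control bath would be tidy, but its absence doesn't undermine an effect this large.

Finally, we rely on indomethacin acting through cyclooxygenase. At the usual 1 to 10 µM, that is a reasonable assumption, and thirty minutes is adequate for inhibition.

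So, assuming a conventional concentration, we can say that cyclooxygenase products contribute substantially to the rise in tone after stretch in human bronchi, with inhibition reducing it by about half. The remainder is indomethacin-resistant and may involve other mediators or a myogenic response. We can't assign exactly half the mechanism to prostanoids, because pathways interact, or identify the isoform, prostanoid or source cell.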